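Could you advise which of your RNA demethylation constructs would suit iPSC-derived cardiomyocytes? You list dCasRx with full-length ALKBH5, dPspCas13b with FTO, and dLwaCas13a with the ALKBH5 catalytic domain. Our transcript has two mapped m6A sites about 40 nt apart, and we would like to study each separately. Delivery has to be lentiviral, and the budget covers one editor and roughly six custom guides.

I'd choose dLwaCas13a with the ALKBH5 catalytic domain, provided it has a short linker. It appears to act only where the guide covers the site, which gives you the best chance of separating two sites 40 nt apart. Full-length ALKBH5 or FTO may reach both, and FTO also acts on cap m6Am. The coding sequence is about 4.2 kb before tags, which leaves room for a promoter and marker at a workable lentiviral titre. Use a cytoplasmic version if you are studying decay.

I'd use two 28 nt guides per site, both covering the target A, one centred and one shifted a few bases, plus one non-targeting guide. Hold the sixth back for a redesign. Although ALKBH5 prefers single-stranded RNA, guides just beside the site can fail with this fusion. Its narrow reach isn't established for every site, and dLwaCas13a can be a less dependable binder, so measure both sites by SELECT with every guide. Confirm the best ones with a catalytically dead version (H204A), which you can make by point mutagenesis, since covering the site can itself block reader proteins.

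Screen in HEK293T first if the sites are methylated there. Then transduce the cardiomyocytes after differentiation to limit silencing, using EF1α or EFS rather than CMV and a separate guide vector. Try an MOI of 2 to 10 and assay about a week later.

If every guide affects both sites, or none works, mutate each A separately in a reporter, or base edit the iPSCs where the sequence allows. If you need complete removal of each site and both lie in a UTR, I'd consider spending the budget on base editing instead.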